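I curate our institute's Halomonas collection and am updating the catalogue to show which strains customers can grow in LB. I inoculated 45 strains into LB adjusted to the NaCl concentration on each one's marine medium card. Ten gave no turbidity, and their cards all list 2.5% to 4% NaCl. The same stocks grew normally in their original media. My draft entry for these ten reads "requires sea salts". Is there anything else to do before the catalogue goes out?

Retest those ten in LB with 8% NaCl before you publish. Each card gives a salt level that works in a marine medium, and the same strain often needs more in LB. Extra NaCl alone is likely to recover roughly three in four such failures, so your draft probably mislabels several strains.

Use 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, counting any salt in a premix. Run a version with 20 g total NaCl alongside it, because some strains prefer less, and inoculate the original medium to check viability. Incubate at 28 °C or 37 °C, whichever is nearer the card's temperature, and give frozen inocula 14 days.

Subculture anything that grows into the same medium. If it grows again, catalogue the medium and salt together, for example "LB, 8% total NaCl". For strains that fail at the card's level, 2% and 8%, simply recommend the original medium. Write "requires sea salts" only after showing that adding them restores growth where NaCl alone does not.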